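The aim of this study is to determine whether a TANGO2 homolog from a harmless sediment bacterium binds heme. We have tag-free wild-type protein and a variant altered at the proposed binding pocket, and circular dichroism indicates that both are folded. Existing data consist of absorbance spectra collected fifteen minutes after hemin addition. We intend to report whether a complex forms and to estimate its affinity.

The primary analysis will compare six-hour time courses with and without 5 mM fresh DTT. Existing spectra cannot exclude binding, because a Soret peak may require over four hours with ferric hemin, whereas reductant can accelerate and amplify it. This expectation derives largely from one homolog, so we will measure the timing directly.

Reactions containing 10 µM protein and 10 µM hemin will remain dark at 20 °C. We will collect 300–600 nm spectra at mixing, at 30 minutes, and hourly. The outcome, ΔA, is absorbance near 412 nm minus buffer-corrected protein-only and hemin-only controls matched for age and DTT.

Only afterward will we titrate 0–30 µM hemin in separate tubes, using the better condition and its plateau time. We will fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where P is total protein, H is total heme, and S = P + H + Kd. We will report Kd as apparent.

The identically treated variant will test specificity, and absorbance-corrected tryptophan quenching will provide an independent check. Enhancement by DTT will not be taken as proof of ferrous heme preference.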